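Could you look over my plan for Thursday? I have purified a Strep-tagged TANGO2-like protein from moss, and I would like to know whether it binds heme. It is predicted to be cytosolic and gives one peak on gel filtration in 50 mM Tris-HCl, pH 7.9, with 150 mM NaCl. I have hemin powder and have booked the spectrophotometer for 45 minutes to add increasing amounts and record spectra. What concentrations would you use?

Book six hours instead, and follow one concentration with and without reductant before you titrate. Hemin is ferric, and a protein in this family can need over four hours to show a Soret peak with it. Dithiothreitol (DTT) can bring that peak up earlier and higher, so your 45-minute session could miss real binding.

Mix 10 µM protein with 10 µM hemin, freshly dissolved in DMSO, in two tubes, one containing 5 mM fresh DTT. Give each its own protein-only and hemin-only controls, started simultaneously, because DTT can alter heme in air. Keep everything dark at 20 °C. Scan 300–600 nm at once, at 30 minutes and hourly to six hours. Subtract both buffer-corrected controls and watch near 412 nm.

Then titrate 0–30 µM hemin in separate tubes under the better condition, waiting as long as the peak took to level off. Confirm any positive against a nonbinding protein and by a second technique.

The timing rests mainly on one bacterial relative, so let your moss protein's own curve set the schedule.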